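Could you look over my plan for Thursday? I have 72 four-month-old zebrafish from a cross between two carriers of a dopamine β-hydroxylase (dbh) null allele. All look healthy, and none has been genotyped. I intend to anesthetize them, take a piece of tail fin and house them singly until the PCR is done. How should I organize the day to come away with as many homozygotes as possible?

What stands out is that about 18 of these adults should be dbh−/−, and you cannot tell which. Such fish often die after the standard 0.16 mg/ml tricaine but survive 0.08 mg/ml, so use the half dose from your first fish. Trying the usual bath on a few would probably reassure you falsely, since three quarters are not homozygotes.

Mix 4 ml of 4 mg/ml buffered stock with 196 ml of system water. Take one fish at a time, allow for slower induction, and clip once it has lost equilibrium and ignores a gentle tail pinch while still breathing regularly. If one stays responsive, leave the bath as it is, let that fish recover unclipped and consult your veterinarian.

Return each fish to fresh water immediately, flushing the gills if breathing falters. Watch until it swims normally, then check that evening and on Friday. The dose rests on one laboratory's experience, so genotype any casualties.

Keep some carriers for breeding, because homozygotes also sometimes die during or soon after mating.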